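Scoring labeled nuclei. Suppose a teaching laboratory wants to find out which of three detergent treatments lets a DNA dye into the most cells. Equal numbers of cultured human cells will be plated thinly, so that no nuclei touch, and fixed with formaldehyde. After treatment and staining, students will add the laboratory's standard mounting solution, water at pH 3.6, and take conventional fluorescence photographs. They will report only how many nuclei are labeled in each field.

Whether a preparation is suitable depends on what is read from it. Formaldehyde does not lock a nucleus at its original size, and a rapid transfer to acidified water reduces the volume of cultured human nuclei by about 40% within ten minutes. Lengths measured afterward are too small, and densities are too large.

When nuclear geometry or single-molecule images are required, the sample is therefore sealed in fresh glucose oxidase buffer and left to acidify for three to five hours. Reaching the low pH gradually causes much less distortion.

The detergent exercise requires neither. Its result is a tally of distinct objects in conventional photographs, and each labeled nucleus contributes one to that tally whatever its size. Because the nuclei lie well apart, they are as separable after contraction as before. Several hours of enzymatic acidification would protect a property that nobody in the class is measuring.

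The students should add the acidic solution directly, photograph all three treatments with the same settings, and compare the mean number of labeled nuclei per field.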